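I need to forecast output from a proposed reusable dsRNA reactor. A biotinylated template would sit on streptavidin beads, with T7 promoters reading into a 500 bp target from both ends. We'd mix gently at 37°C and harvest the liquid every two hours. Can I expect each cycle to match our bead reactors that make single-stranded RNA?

Unlike those reactors, this one sends enzymes both ways along each template. Opposing movers on a narrow path tend to hold each other up, and anchoring the path doesn't separate them. I therefore suspect lower output per cycle, which we might wrongly blame on the beads.

In solution, inward-facing T7 promoters give three- to sevenfold less than outward-facing ones with their own target copies, probably through polymerase interference. I can't assume that factor on a surface.

Before forecasting, I'll compare both layouts on beads at equal molar loading. The alternative will have direct repeats, promoters about 225 bp apart, and three terminators at each outer end. I'll trim the harvested liquid with RNase T1, since terminators plus trimming give fewer apparent multimers than run-off in solution. My forecast will use the better layout's purified, full-length yield.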